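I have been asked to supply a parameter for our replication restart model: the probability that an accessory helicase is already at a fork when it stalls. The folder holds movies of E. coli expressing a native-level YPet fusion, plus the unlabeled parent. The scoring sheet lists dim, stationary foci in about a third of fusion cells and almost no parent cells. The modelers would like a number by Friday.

The usual move would be to subtract the parent and convert the remainder to fork occupancy, but that treats every YPet-dependent spot as bound helicase. A scarce free fluorophore can yield stationary, convincingly placed foci in roughly 30% of cells. My parameter could be almost entirely background, so it isn't even a lower bound. Labs disagree about this effect, and I need to check ours.

I'll request the same construct with the helicase coding sequence deleted and expression signals intact, checking brightness and growth. From independent replicates, I'll take the stable-focus fractions f (fusion) and b (YPet alone). Assuming independence, (f − b)/(1 − b) approximates the share of cells with detectable specific foci. That still isn't occupancy per fork.

Any excess must also fall in non-growing stationary-phase cells washed into salts before I attribute it to replication. Tagged DnaX, HolD and single-copy HolA will show how many molecules we can detect.

On Friday I'll mark the parameter as undetermined. If no excess emerges, the model must still allow occupancy below our detection limit.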